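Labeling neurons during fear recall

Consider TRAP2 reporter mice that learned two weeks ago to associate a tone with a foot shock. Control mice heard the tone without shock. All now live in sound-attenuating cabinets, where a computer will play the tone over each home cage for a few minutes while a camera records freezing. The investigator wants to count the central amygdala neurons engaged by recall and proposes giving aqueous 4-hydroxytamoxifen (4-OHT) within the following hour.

Give the 4-OHT within the hour, as proposed. A brief stimulus induces a passing wave of CreER, and the drug must be present during that wave.

A longer wait is useful when the delivery procedure activates the target region and the stimulus outlasts that activation. After formalin injection, for instance, handling and puncture recruit amygdala neurons of their own. Waiting about five hours allows their response to subside while formalin-driven activity continues. Here, a computer presents the tone to an undisturbed animal. No handling accompanies the stimulus, and waiting would only sacrifice the recall signal.

The ordinary procedure therefore applies.

1. Accustom the animals to handling for five days. Keep them individually housed from at least three days before the session until the day after it.
2. Prepare 4-OHT just before use at 5 mg/mL in saline with 5% DMSO and 5% Tween-80. An oil formulation would shift the labeling window.
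3. Play the tone, then administer 50 mg/kg intraperitoneally at the same short interval in every mouse. Do this without general anesthesia, which itself recruits central amygdala cells.
4. Treat the unshocked controls identically, and include mice that receive 4-OHT without playback. These show the background, including any contribution from the drug injection.
5. Once the reporter has accumulated, measure labeled-cell density at corresponding rostrocaudal levels, recording each side and subdivision separately.
6. Establish that primary visual cortex labeling is similar across groups. If it is, express each amygdala density as a ratio to that animal's cortical density.
7. Compare conditioned and control ratios with the animal as the experimental unit.

As with any new preparation, confirm in the first animals that labeling is detectable above background. A higher ratio in conditioned mice can then be read in the usual way, as activity associated with recall and the fear response it evokes.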